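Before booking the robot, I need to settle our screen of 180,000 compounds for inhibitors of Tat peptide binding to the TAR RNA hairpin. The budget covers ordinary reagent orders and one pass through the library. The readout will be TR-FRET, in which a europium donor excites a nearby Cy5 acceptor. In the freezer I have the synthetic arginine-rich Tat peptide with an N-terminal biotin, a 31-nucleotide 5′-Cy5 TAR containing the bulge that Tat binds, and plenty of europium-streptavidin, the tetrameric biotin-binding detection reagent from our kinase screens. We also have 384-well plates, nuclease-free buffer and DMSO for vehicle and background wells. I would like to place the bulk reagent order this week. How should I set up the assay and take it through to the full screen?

The easy route is to mix what is in the freezer, titrate for the biggest signal and order more. What would actually be in that well? Each streptavidin can collect up to four biotinylated peptides, so my donor becomes a cluster of arginine-rich tails. Then TAR arrives, carrying about thirty phosphates. One peptide may occupy the bulge while its neighbours grip the stem and loop. I know as background that Tat peptides bind RNA quite well through charge alone, and clustering should strengthen that.

Now I add the compound I want, a modest bulge binder. It displaces one peptide, but the others may keep the RNA beside the europium, so the signal hardly changes. Polycations and aggregators would still score. I could get excellent plate statistics while spending my only pass on the wrong interaction, and neither vehicle nor background wells would tell me.

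Would using less peptide solve it? That reduces multiple loading, but leaves a mixture in which the crowded tetramers may capture a disproportionate share of RNA. Adding streptavidin last is no cure either, since the complexes can rearrange during incubation. Its success in our kinase screens is little comfort, because there it only detected a covalent product and had no binding equilibrium to distort.

Other worries seem smaller. Nuclease damage would show up as decaying signal in a pilot. Time gating removes most compound fluorescence, and quenchers can be sorted out among the hits. Missed inhibitors, however, are unrecoverable. I cannot be sure clustering would hide them, but it is likely enough to justify an ordinary custom peptide order.

I will hold the bulk order and buy a small batch of Tat peptide carrying a single europium chelate, leaving streptavidin out. I will titrate it against Cy5-TAR in buffer with physiological salt and a little detergent, then work at or below the dissociation constant. Unlabelled TAR must compete the signal away at clearly lower concentrations than a bulgeless version. Once that holds, with Z′ above 0.5 between vehicle and fully competed wells, I will order in bulk, book the robot and screen the library.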